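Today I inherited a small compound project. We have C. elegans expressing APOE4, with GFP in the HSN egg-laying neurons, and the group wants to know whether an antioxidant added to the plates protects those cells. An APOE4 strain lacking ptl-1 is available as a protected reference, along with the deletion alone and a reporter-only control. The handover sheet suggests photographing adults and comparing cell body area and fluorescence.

I need a feature that follows egg laying. Area and fluorescence won't do, since losing ptl-1 makes somas look bigger and fainter without increasing internal hatching.

I'll score the axon's route from soma to vulval muscles. All imaging groups get FUdR from mid-to-late L4, so larvae cannot distort it, and I'll examine 80–100 animals per condition on adult day 3. Normal routes go straight ventrally, or forward and then ventrally. Extra right angles, atypical 45° stretches and forward hooks count as abnormal, even in unbroken axons. I'll compare abnormal fractions by chi-squared test, with length as support.

These shapes resemble guidance mistakes but accumulate in adults, which I'll check against L4 and day 1 animals. They don't prove cell death.

Blebs, beads and missing processes or cells appear inconsistently, so they get their own blinded tally, with apparent loss checked by differential interference contrast.

The evidence comes from one laboratory, and drug treatment is a new use. Before claiming protection, I must see each score follow internal hatching in unsterilized siblings.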